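In a Tacaribe virus transcription- and replication-competent virus-like particle assay, overexpressing nucleoprotein (NP) and polymerase (L) in target cells largely hides interference by deletion-type defective genomes. Supernatant from producer cells expressing an inhibitory defective genome gives less reporter signal in untransfected targets than supernatant from producers without one. That difference largely disappears in targets pre-transfected with 15 ng NP and 55 ng L helper plasmid per well of a 96-well plate, even though the supernatant contains less minigenome. Pre-transfecting targets is attractive because it markedly raises the signal, but relying on those targets alone would lead you to conclude that interference does not carry over.

One possibility is that extra NP and L relieve competition between the defective genome and the minigenome inside targets. This is unproven, and the signal could instead be reaching a ceiling however much minigenome arrives. Untransfected targets are the better readout either way.

By default, use untransfected targets as the primary readout, alongside a set given NP and L. For producers, a workable, limiting dose is 25 ng NP and 100 ng L plasmid per well of a 12-well plate. Transfer supernatant at 72 hours and read nanoluciferase 72 hours later. Expect a markedly weaker signal from untransfected targets. Inhibition there does not separate reduced minigenome delivery from continued interference in the targets.

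The masking occurs in Huh7 cells at this timing and target helper dose, which is about six to seven times the producer dose per well area. It is unproven for lower doses and for other conditions, viruses and kinds of defective genome, so run both target sets in those cases too. Helpers do not hide every defect: in Ebola virus assays, helper-supplied targets still reveal VP24 packaging defects and inhibition by a minigenome carrying a short hairpin RNA. Whether untransfected targets would show stronger inhibition there is unproven.

To check your readout, give untransfected targets supernatant made without defective genomes, neat and at 1:3, 1:10 and 1:30. Wash after uptake and read spare wells immediately to measure carried-over nanoluciferase. Use supernatant from producers lacking L as background. If the final signal clearly exceeds both controls and tracks dilution, base your conclusion on untransfected targets. Otherwise, first try scaling the producer helper dose to the target well area and titrating to the lowest dose giving a clear signal.

Trust a negative result from helper-supplied targets only if their signal tracks dilution and a known inhibitory defective genome still lowers it.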